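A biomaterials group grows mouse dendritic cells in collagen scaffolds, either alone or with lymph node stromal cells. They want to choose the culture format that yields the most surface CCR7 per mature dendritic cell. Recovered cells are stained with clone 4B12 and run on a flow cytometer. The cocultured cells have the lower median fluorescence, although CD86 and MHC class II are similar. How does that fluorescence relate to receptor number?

Let R be surface receptor number and k the signal per accessible receptor. Stromal cells can secrete CCL19, which binds CCR7 and hides some fraction, f, from 4B12. Background-subtracted median fluorescence is therefore approximately

S(mock) = kR(1 − f).

A smaller R and a larger f have the same effect, so one measurement cannot rank the cultures. Removing ligand without altering R supplies a second equation:

S(acid) ≈ kR, which gives f ≈ 1 − S(mock)/S(acid).

Thus S(acid) compares surface abundance, while f roughly indexes masking. Neither counts internalized receptor.

The assumptions dictate the procedure. To hold R constant, split every culture's cells and keep them cold, limiting recycling. To remove ligand, treat one aliquot with ice-cold 0.2 M acetic acid and 0.5 M NaCl, mock-treating its partner. Neutralize at once in excess cold buffered medium and wash twice. To hold k constant, stain identically, with viability dye and fluorescence-minus-one controls.

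Masking has not appeared consistently across laboratories, so verify it by loading your dendritic cells with CCL19 on ice. Try 15–60 seconds of acid, accepting the briefest treatment that restores signal and leaves viability, lineage markers and unloaded cells' staining intact.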